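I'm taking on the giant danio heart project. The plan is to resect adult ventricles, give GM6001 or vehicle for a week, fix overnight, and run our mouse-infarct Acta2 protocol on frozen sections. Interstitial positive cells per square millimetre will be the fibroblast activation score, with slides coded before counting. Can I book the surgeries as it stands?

What tells me that a counted cell is a fibroblast? Only the stain, and its credentials come from another animal. A marker looks exclusive until it meets a cell type or state that nobody surveyed. I remember that O4, a standard sign of myelin-forming cells, appears on rat fat stromal cells given just Sox10, though they haven't fully converted, and so exaggerates success.

My score could likewise include cells that aren't activated fibroblasts, and I'd announce a drug effect on the wrong population. That is just the trouble in resected zebrafish, a close relative: the extra Acta2+ cells under this metalloproteinase inhibitor lack a col1a2 fibroblast reporter. And, as I couldn't have guessed, normally regenerating hearts activate their fibroblasts, inducing postnb and fn1a/b, without detectably raising acta2.

Acta2 counts can't stand for activation in zebrafish, then. For giant danio that's a suspicion, so I'll book a pilot first. I'll detect col1a2 or tcf21 transcripts alongside Acta2, with fli1a to separate endocardium, and use vascular smooth muscle as my positive control. Leaving vessels out, I'll score about 650 cells per heart for overlap. Activation will get its own measures, fibroblast abundance and their periostin and fibronectin expression. Any unassigned Acta2+ cells go down as "identity undetermined", never "myofibroblast-like".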